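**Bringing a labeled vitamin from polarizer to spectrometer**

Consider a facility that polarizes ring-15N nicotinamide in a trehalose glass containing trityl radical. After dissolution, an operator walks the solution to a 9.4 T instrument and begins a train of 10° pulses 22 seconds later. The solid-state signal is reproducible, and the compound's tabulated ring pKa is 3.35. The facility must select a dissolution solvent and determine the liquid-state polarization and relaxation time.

The solvent's pH largely decides whether any signal is seen. Although the pKa suggests that neutral buffer is adequate, T1 in such buffer drops to a few seconds between the magnets, erasing nearly all polarization. Mild alkalinity helps, and the benefit continues to grow up to about pH 13.

1. Combine 40 mM Tris, 0.2 g/L EDTA and approximately 0.15 M NaOH in ordinary water, and adjust to pH 13. Leave the concentrate free of base to avoid hydrolysis.
2. Ensure that the dissolved sample travels at pH 12–13. Neither a protective additive nor a portable magnet is required.
3. Record the decay while the solution is still alkaline. Calculate 1/T1 = 1/T1obs + ln(cos α)/TR, where α is the flip angle and TR the pulse spacing.
4. When integrating the thermal reference, include the nicotinate that forms during its acquisition, about 1.8 ppm upfield.

Deuterated solvent is a poor substitute. It leaves the neutral loss uncorrected and reduces both T1 and polarization at high pH.

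Support for this procedure is limited and experience differs among laboratories, so each facility should confirm it with a short pH series.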